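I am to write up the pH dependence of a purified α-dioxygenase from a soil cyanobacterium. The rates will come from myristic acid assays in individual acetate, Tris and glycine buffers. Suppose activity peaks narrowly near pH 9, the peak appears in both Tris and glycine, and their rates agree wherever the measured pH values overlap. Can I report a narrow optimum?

I would distrust a spike obtained in Davies universal buffer, which collapses the pH 6–9 plateau of purified CalDOX and LepDOX into weak activity at pH 7. Those enzymes also lose much of their activity in 0.1 M phosphate relative to acetate or Tris, hence Tris–HCl at pH 7 for routine work and separate buffers for profiles.

My buffers are already separate and phosphate-free, and their overlapping rates agree. The peak follows pH whichever buffer supplies it. I'll plot each series, state the assay conditions and report the narrow optimum.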